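In adult mice whose microglia lose the actin-branching Arp2/3 complex during development (constitutive Cx3cr1-Cre deletion of Arpc4), these brain immune cells turn reactive yet stay CD45-low by flow cytometry, splitting into CD11b-high and markedly CD11b-low populations. Reactive histology therefore does not justify predicting a CD45 rise, although a small one isn't excluded. The usual CD45-low, CD11b-high gate misses one population, and in sections most cells carrying the microglial marker IBA1 lack detectable CD11b.

The deletion causes this pattern, possibly through reduced TGF-β signaling. The CD11b-low cells could also be macrophages from blood or brain borders rather than altered microglia. Broad gating helps either way.

1. Predict the split only for developmental Arp2/3 loss. Stain a few mutants and littermates together, including Cre-only controls. Gate live, single CD45-positive cells and exclude CD3, CD19, Ly6C and Ly6G. Do not require the microglial markers P2RY12 or TMEM119, which also fall.
2. Inspect the full CD11b range and compare CD45 intensity. To locate background, first try a control lacking only the CD11b antibody.
3. If a mutant-only CD11b-low population appears, report each population's share and marker intensities per mouse. If none appears and the usual gate holds the mutant cells, keep it. If CD45 rises, widen the gate and check cell identity.
4. With a split, sorting both populations is workable for bulk sequencing. The same gates are workable for culturing cells from week-old mutant pups. For single-cell sequencing, you can sort all live CD45-positive cells and assign identity afterward.
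5. Confirm CD11b loss in sections by scoring it within IBA1-positive cells, after validating IBA1 against the nuclear marker PU.1 in mutants and controls. If IBA1 fails, first try PU.1-positive cells within the brain tissue proper. Section and flow proportions need not match.

Other deletions can behave differently. Mef2C loss raises both CD45 and CD11b. In sections from adult constitutive Irf8 knockouts, microglia have thick, less branched processes and control-like CD11b and CD68, but most lack detectable IBA1, so CD11b plus PU.1 identifies them best. That staining does not establish their flow profile when freshly isolated.

The usual gate works in healthy adult Cre-negative littermates, which lack the CD11b-low population. Expecting a CD45 rise remains right after stroke or lipopolysaccharide challenge in otherwise normal mice.

The split isn't established at other ages, with other early Cre drivers or after developmental loss of other core Arp2/3 subunits, but record the full CD11b range there, since doing so costs nothing. For other developmental deletions, adult deletion or acute inhibition, treat the split as a possibility and run the check above before choosing your gate.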